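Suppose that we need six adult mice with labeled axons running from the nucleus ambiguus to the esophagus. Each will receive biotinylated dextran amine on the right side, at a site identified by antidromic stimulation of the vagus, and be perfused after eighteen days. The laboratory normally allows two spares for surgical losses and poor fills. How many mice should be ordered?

Missing so small a nucleus is the obvious concern, but each site is identified physiologically before injection.

The animals must also live for weeks after a delivery among circuits for breathing and blood pressure. Whenever harm can emerge long after recovery, an allowance based on surgical losses may leave a cohort short. AAV in the mouse ventrolateral medulla can do this, causing sudden, unexplained toxicity at two to three weeks, and day eighteen falls within that window. This is why AAV9-CAG reporters are diluted, usually tenfold, to 1–2 × 10¹² vector genomes/ml and given as three 50 nl injections.

That problem, however, requires an AAV injection. Dextran amine is a conventional tracer, and these mice receive no vector, so the shared site and timing justify neither dilution nor extra animals. Order the usual eight, use the standard tracer concentration and postoperative care, and perfuse on day eighteen.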